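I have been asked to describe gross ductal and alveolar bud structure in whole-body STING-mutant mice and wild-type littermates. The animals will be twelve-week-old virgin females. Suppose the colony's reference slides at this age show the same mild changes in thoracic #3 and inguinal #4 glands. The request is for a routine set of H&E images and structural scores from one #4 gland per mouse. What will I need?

The genotype makes me pause over the choice of gland. When these mutants nurse foster litters, #3 involutes by mid-lactation while #4 retains normal pSTAT3, cleaved caspase-3 and pSTAT5. If I were trying to explain underweight pups, I would need both positions from every dam, since #4 alone would miss the regression.

These females are virgins, however. They have no lactation to end early and no pups to leave a teat unsuckled. A developmental difference between positions could still matter in a virgin, but the supposed reference slides settle that for the gross features I am scoring at this age. Both positions give the same reading, so a second gland would repeat the first.

That leaves an ordinary histology job. I will confirm ages and genotypes, and record estrous stage at collection because budding varies over the cycle. I will remove the #4 gland from the same side of each mouse, keep its lymph node as a landmark, and spread the tissue flat. After overnight fixation in chilled 4% paraformaldehyde, I will embed it, cut sections at comparable depths and stain them with H&E.

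Next I will code the slides so that I cannot see genotype. I will photograph equivalent regions at one magnification and score ducts and alveolar buds against criteria written beforehand. Fields from a single gland are not independent, so I will average them to one value per mouse before comparing genotypes, taking cycle stage into account.

My report will describe virgin gland structure at twelve weeks and make no prediction about nursing performance. For that purpose the requested sampling is right, and I will go ahead with one #4 gland per animal.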